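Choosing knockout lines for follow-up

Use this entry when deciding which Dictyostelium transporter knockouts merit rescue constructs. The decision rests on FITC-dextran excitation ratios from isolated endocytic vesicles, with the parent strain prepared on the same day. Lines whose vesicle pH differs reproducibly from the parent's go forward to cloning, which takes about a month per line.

Most people reach for cytosol-like KCl buffer, but exceeding roughly 25 mM monovalent ions can aggregate and alkalinize vesicles, masking differences between lines.

1. Lyse in 210 mM sucrose and 20 mM HEPES, with potassium plus sodium around 18 mM, for osmotic support with little salt.
2. Titrate this buffer beforehand to pH 7.3 with Tris, because KOH adds potassium.
3. Keep it throughout and read promptly, since ATP may not restore lost acidity.
4. Before shortlisting, check parental pH and clumping across osmotically matched salt levels, because results differ between labs.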